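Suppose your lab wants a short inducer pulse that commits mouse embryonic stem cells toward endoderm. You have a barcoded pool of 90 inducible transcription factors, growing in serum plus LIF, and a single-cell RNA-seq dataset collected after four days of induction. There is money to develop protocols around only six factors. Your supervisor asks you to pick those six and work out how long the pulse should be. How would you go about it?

Most of us would take the top six from day 4, but the best candidates may have too few cells left to make that list. A potent factor rewrites expression in 12–24 hours despite LIF. Afterward its cells cycle slowly and die more often, while their undifferentiated neighbors keep doubling. Its share falls roughly as exp(−Δr × t), where Δr is the net growth deficit. Lose one doubling a day, and you keep half your share on day 1 and a sixteenth on day 4.

So repeat the screen with the main harvest at about 24 hours. That choice matters most. The evidence for this timing is narrow, so check it by inducing a few known strong and weak factors separately. Follow markers, counts, and death at 12, 24, 48, and 72 hours, and take the earliest clear response.

If you can afford another harvest, put it near 72 hours for slower factors, and keep early hits even if they vanish. You could deplete SSEA-1-positive cells from that later sample, but the remedy is untested, so retain unsorted controls.

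Next, remove the screened factors' own genes and compute about 50 principal components. Give each cell the score (d − mean)/SD, where d is its distance from the control centroid, and the mean and SD come from the controls' distances. Call hits by Mann–Whitney test at adjusted P < 0.01. Repeat with pluripotency and endoderm gene sets. Distance has no direction, so confirm that the former fall and the latter rise. Put cell counts beside the scores, and retest dwindling factors alone.

Now choose your six. An early profile shows only the beginning of a program, so test commitment by withdrawing the inducer and profiling on day 7. Try pulses of one and three days. Three will often suffice for a potent factor, and even one may leave lasting changes.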